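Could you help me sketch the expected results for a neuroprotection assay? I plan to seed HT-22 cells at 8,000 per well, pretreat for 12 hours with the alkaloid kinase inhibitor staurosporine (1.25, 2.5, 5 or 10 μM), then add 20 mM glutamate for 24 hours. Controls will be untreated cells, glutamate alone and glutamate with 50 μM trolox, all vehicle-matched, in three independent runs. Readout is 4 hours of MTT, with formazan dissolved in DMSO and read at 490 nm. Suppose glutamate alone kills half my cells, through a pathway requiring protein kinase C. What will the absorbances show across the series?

If glutamate kills through protein kinase C, I'm tempted to draw a rising protection curve, since staurosporine inhibits that enzyme at low nanomolar concentrations. But reading the curve that way assumes that pretreated wells and glutamate-only wells contain equally healthy cells when the glutamate arrives. Matching the vehicle cancels the solvent's effect, but none of the controls accounts for the drug's own toxicity.

How large would that toxicity need to be? With glutamate killing half the cells, losing half to the drug would erase even perfect protection. Staurosporine inhibits a broad range of kinases and is a standard inducer of apoptosis, typically at about 0.1 to 1 μM. The lowest dose here already exceeds that range, and it has 12 hours to act before glutamate is added, or 36 in total if left in. I would expect most cells to be dead or committed to dying, so washing it out wouldn't rescue the experiment.

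I also wonder about reading at 490 nm, which is below the formazan peak. That reduces the signal proportionally in all wells, so it cancels in blank-subtracted ratios and doesn't change the pattern.

My rough sketch, with untreated cells at 100%, has glutamate alone at 50%, trolox at 80 to 100%, and all four staurosporine doses far below glutamate alone, probably at 0 to 15%, flat or falling towards the blank. That would say nothing against a role for protein kinase C. To test that role, I'd first titrate staurosporine alone from about 0.1 to 100 nM over the full exposure, then compare each tolerated dose with and without glutamate. Because there may be no clean window, I'd also use a more selective inhibitor such as bisindolylmaleimide I, with its own drug-only wells, or knock down the relevant isoform.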